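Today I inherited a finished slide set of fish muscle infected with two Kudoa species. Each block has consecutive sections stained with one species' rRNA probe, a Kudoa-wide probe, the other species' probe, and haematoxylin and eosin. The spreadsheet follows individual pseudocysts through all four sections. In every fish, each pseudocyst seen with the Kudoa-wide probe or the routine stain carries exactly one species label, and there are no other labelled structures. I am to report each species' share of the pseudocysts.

My first thought is to divide each species' count by the sum. That goes wrong when species probes leave some parasites unlabelled, as they can even after passing their controls. The missing parasites drop out of the denominator, and the better-detected species looks too common.

Could that be happening here? The spreadsheet already answers it. Every fish has a genus section, and every pseudocyst on it belongs to exactly one species. Routine histology reveals no extras, and nothing is labelled twice. The two counts make up the total, so the ordinary calculation is right and I can use the slides I have.

I'll start by grouping the rows by fish and muscle site. Each pseudocyst counts once, although it appears on several sections.

Next I'll divide the two species counts by the area examined to get densities A and B. They come from the same regions, so I can compare them directly.

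Then I'll calculate A/(A + B) and B/(A + B) for each fish. The raw counts and area will go beside the percentages, so that readers can see which values rest on only a handful of pseudocysts.

For the overall summary, I'll treat each fish as one observation and show the spread among fish. Pooling all the rows would let a single heavily infected animal decide the answer. I'll call a species predominant only if its share is clearly above half once sampling uncertainty is allowed for.

In the methods, one sentence will state that the species labels accounted for all genus-positive pseudocysts in every specimen. No sensitivity correction or further staining is needed.

My conclusion will describe relative abundance in the sampled muscle. I don't know when or in what order these fish became infected, so I won't interpret an uneven share as competition.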